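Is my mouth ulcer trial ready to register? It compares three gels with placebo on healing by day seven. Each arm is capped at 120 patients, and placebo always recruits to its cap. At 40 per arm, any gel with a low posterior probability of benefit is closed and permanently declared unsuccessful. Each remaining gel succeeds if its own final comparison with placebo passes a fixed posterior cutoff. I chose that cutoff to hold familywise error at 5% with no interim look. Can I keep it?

Early response rates are noisy, and an arm that stops recruiting keeps whatever luck it had. This matters when arms are dropped by expected loss. Such a rule can close an arm that looks convincingly good and later select it, or close an unlucky control and flatter every treatment. That is probably why those designs can exceed their error target even at a fixed total size, and they are corrected by enlarging the first stage.

In your design, a closed gel can never succeed. Placebo always finishes, and the other gels gain no extra patients. Any gel that succeeds would therefore have succeeded on exactly the same data without the interim look. Your rule can only remove false positives, so keep the cutoff and the planned look.

Finish with the usual checks:

1. Write down the priors, futility boundary and final cutoff, and state that closure is binding.
2. Simulate 120 outcomes in each arm with every healing probability equal to the expected placebo rate. Apply the final rule and confirm that the proportion of trials with any successful gel meets your target.
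3. Replay those trials with the futility rule applied to the first 40 outcomes per arm. The number with a false positive must stay the same or fall. An increase indicates a coding error.
4. Repeat with a worthwhile benefit for one or more gels. Record power and how often a useful gel is closed, since losing a good treatment is the real risk of your look. Relax the futility boundary if that costs too much power.
5. Validate the finished design on fresh simulations across plausible placebo rates. With 5,000 trials, an error estimate near 5% has a standard error of about 0.3 percentage points.

If both targets are met, go ahead and register it.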